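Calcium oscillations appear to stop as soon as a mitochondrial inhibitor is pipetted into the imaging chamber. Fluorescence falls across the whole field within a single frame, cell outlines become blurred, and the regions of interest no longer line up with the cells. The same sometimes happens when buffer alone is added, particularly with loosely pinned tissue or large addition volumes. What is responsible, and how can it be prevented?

The addition is almost certainly moving the tissue out of focus. Blurring, displaced regions of interest and a drop across the whole field in one frame are all mechanical signs, and buffer alone reproduces them. Mitochondrial inhibition usually develops over tens of seconds to minutes and leaves outlines sharp. To check, refocus after a buffer addition and redraw the regions, and the oscillations should still be there.

Start by securing the tissue. Pin it flat under slight, even tension, or use a slice anchor, and let it settle for 15 to 20 minutes. Clamp the chamber and avoid touching it with the pipette. A mark on the chamber floor will show what is moving: if it stays put, the tissue is shifting, and if it moves too, the chamber or coverslip is.

Next, make delivery gentler. The best option is continuous perfusion at about 1 to 2 mL per minute, switching between reservoirs matched for height, temperature and solvent. Run dye through once to time its arrival. If you must pipette, add about 1 to 2% of the bath volume slowly at the far wall, using a working solution in warm buffer and keeping final DMSO at or below 0.1%. Practise until several buffer additions in a row leave the image unchanged, then include a vehicle addition in every experiment.

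If some movement persists, a lower numerical aperture objective or wider confocal pinhole will tolerate it better. Hardware autofocus helps with coverslip movement but will not follow lifting tissue. You can also record a baseline, add the drug, refocus on the same cells and record again, treating vehicle controls identically.

In existing recordings, image registration can correct sideways shifts but cannot restore lost focus, so exclude blurred sections using the same rule for drug and vehicle. Only conclude that the inhibitor stops oscillations when the same cells are in focus and silent while vehicle controls keep going.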